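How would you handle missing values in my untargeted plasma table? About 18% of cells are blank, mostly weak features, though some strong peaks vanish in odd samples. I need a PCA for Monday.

I'd filter, then impute according to why the values are missing.

1. Check the vanishing strong peaks in the raw data first, since these are usually alignment or integration failures. Rerun gap filling, and drop samples with failed injections.
2. Keep features detected in at least 80% of any one group, removing those dominated by blanks or with pooled QC variation above 30%.
3. Fill weak features with half their minimum, or use QRILC if that creates obvious clumps. For unrecovered strong peaks, use random forest or nearest neighbors, because a low value would create false outliers.
4. Normalize, log transform, Pareto scale and run the PCA.

Before Monday, repeat it using only complete features and color by run order. If the picture holds, imputation isn't driving it.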